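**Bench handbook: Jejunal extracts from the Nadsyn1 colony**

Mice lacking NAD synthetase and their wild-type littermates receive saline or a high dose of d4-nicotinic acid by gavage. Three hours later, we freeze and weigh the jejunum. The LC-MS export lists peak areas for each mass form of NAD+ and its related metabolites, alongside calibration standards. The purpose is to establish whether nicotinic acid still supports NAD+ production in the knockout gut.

These peaks can arise in two ways. The Preiss–Handler pathway keeps the dosed ring, giving mostly M+3 NAD+ after redox cycling removes one deuterium. Alternatively, BST1 trades the labeled base of nicotinic acid riboside (NAR) for endogenous nicotinamide, producing nicotinamide riboside (NR) and then M+0 NAD+ without the synthetase.

1. Convert M+0 through M+4 to pmol/mg, correcting for natural abundance. Percent enrichment cannot show whether a pool grew.
2. Compute Δ = mean(dosed) − mean(saline) for unlabeled, labeled, and total NAD+, with confidence intervals. Keep genotypes separate because their baselines may differ.
3. Judge the response by Δtotal. This step matters most, since counting deuterated NAD+ can miss nearly the entire knockout response.
4. Confirm that wild types gain mainly M+3, which shows that the tracer worked.
5. Compare ΔM+0 with Δtotal. Similar positive values, together with increased labeled NAR and unlabeled NR, support exchange. Without those intermediate changes, record the route as unresolved, because reduced consumption also raises M+0.
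6. Describe BST1's involvement as provisional. The animal evidence is sparse, and confirmation requires the rise to vanish in double knockouts.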